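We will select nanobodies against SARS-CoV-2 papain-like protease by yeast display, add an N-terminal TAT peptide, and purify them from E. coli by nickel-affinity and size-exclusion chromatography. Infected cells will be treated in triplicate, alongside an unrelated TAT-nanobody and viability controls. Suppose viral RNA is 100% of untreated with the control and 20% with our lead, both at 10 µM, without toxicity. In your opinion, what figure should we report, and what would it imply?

I'll start with the nanobody, which is selected on yeast without TAT and then remade as a fusion. The N-terminus lies near the binding loops, so the peptide could obstruct them or disturb folding. But nanobodies commonly tolerate such extensions, and weakened binding would reduce the effect. It could cost us other candidates, but it could hardly create this lead's advantage over the control.

Next I follow it through purification. Nickel and size exclusion leave behind most host proteins and aggregates, although endotoxin or nucleic acid can travel with cationic TAT. Could those, or TAT itself, suppress infection? The lead would need to carry enough extra activity to cut RNA fivefold while a similarly prepared fusion does nothing. With the control at 100% and viability preserved, I think that unlikely. The same comparison argues against carried-over peptide interfering with RNA extraction or amplification.

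Once in the well, some protein will stick to serum components and cell surfaces, and much of what enters will stay in endosomes or be degraded. Only a fraction reaches the cytosol folded and able to meet PLpro. That makes 10 µM the applied concentration, with the concentration at the target unknown and probably much lower. These losses limit potency without inflating the reduction. At the readout, the remaining RNA includes continued replication and perhaps leftover inoculum, which would, if anything, understate inhibition.

I would report an 80% reduction in viral RNA, or fivefold (about 0.7 log10), at 10 µM relative to both untreated cells and the unrelated TAT-nanobody, without detectable toxicity. It implies nanobody-specific antiviral activity in culture, most plausibly because enough reaches the cytosol to interfere with PLpro. I would keep the figure tied to that dose and readout, since an EC50, a fall in infectious titre and direct PLpro inhibition in cells are separate measurements.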